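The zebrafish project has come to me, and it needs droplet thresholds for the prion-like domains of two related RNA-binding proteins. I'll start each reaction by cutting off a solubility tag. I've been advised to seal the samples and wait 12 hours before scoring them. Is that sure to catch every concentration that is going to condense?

No, it isn't sure to. Purified FUS prion-like domain can stay clear for about 10 hours and then form droplets, so I can't trust an early negative. But my domains' lags are unknown, and condensation could still be developing at 12 hours. That makes the advice a sensible starting point.

I'll add protease to both concentration series, seal at once against evaporation, and check digestion in spare aliquots after about 30 minutes. Then I'll image both after 12 hours at 20°C and report apparent thresholds with that incubation time.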